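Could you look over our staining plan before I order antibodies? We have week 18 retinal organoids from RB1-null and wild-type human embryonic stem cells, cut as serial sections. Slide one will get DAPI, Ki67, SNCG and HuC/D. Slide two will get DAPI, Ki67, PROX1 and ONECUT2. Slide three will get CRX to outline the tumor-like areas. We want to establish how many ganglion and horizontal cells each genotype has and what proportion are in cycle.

A quick count from these slides could show both neuron types multiplying when their shares are actually shrinking. Cycling RB1-null cone precursors stain for SNCG and PROX1 and can transcribe ELAVL3 and ONECUT2, so they may pass both paired tests. Slide three cannot identify individual cells on the other slides.

1. Replace HuC/D and ONECUT2 with CRX, putting it on both counting slides. This change matters most. Verify that it marks your tumor cells and leaves wild-type ganglion and horizontal cells unlabeled.
2. Collect z-stacks and match cytoplasm to nuclei. Accept lineage-positive, CRX-negative cells as candidate neurons, and list CRX-positive ones separately. Treat apical SNCG cells with suspicion.
3. Divide Ki67-positive candidates by all candidates for the cycling fraction. Give counts per organoid too, because tumor bulk lowers percentages.
4. For each antibody and genotype, report contamination as lineage-positive, CRX-positive cells over all lineage-positive cells.
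5. Test leftover cycling candidates for progenitor identity in a panel containing VSX2.

The accuracy of this scheme is not established, so compare it with single-cell profiles if you can spare organoids.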